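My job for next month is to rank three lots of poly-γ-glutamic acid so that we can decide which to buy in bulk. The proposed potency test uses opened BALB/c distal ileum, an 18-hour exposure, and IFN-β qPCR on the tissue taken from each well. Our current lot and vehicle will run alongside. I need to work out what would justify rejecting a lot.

I could reject a perfectly good lot with this harvest. Explants can shed villi, and that is where IFN-β mRNA climbs at 18 hours, while the rest shows no clear change. My bet is that the responding cells simply go with the villi.

So I need the medium, plus gentle cold PBS rinses of tissue and well. My first stab at recovery will be 500 × g for 5 minutes at 4 °C, and I'll look under the microscope to see whether it works. I'll lyse pellets immediately and homogenize the segments separately.

Patches could skew the ranking too. Villi from segments with a Peyer's patch respond more, which would flatter whichever lot got them. Each comparison needs 1-cm segments of one type from one mouse.

I'll subtract reference Cq from IFN-β Cq, then calculate 2^−(lot ΔCq − vehicle ΔCq) by fraction and segment type. I'll also compare pellet RNA yield and integrity, in case a lot changes shedding or survival. I'll rank on the villus response relative to our current lot, and reject nothing on segment data alone.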